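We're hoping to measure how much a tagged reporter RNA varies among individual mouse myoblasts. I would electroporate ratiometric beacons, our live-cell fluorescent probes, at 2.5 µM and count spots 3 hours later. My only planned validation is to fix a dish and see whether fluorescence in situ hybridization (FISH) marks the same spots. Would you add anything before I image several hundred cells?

Add cells electroporated without probe, because FISH overlap cannot reveal altered expression. In HT1080 cells with a 96-site GFP reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours. Should myoblasts share that response, your distribution could be distorted.

Titrate to the lowest dose where FISH matching plateaus. Then compare that dose, 4.8 µM and no probe by quantitative RT-PCR, in identically pulsed triplicates, at 3 and 24 hours. Proceed if your dose leaves expression unchanged. Otherwise, lower it and retest both, switching to FISH in beacon-free cells if nothing passes.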